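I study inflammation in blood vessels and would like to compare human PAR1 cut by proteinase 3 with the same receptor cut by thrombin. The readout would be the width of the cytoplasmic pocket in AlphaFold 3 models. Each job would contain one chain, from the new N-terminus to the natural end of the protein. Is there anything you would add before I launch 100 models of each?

Start with about 25 of each, and count how many have C-terminal residues in that pocket. AlphaFold 3 frequently threads the disordered tail of lone human PAR1 into the site meant for G protein or arrestin, and a width alone won't tell you that the site is filled.

If you see this, resubmit the same seeds with both chains stopping at residue 390 in full-length numbering. Only a fresh prediction lets the helices respond. Check that helix 8, just before the cut, stays folded and that a neighboring endpoint behaves similarly.

Then plot the 200–314 and 290–375 alpha-carbon distances for long and short inputs, noting the proportion of narrow pockets. Whether the tail changes the proteinase 3 form's width is something those plots will have to tell you.

With no insertion, keep the long chains and inspect again at 100 models. With insertion but matching distributions, even at 100, use either length. If either form shifts, report it and base your protease comparison on the two chains ending at 390.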